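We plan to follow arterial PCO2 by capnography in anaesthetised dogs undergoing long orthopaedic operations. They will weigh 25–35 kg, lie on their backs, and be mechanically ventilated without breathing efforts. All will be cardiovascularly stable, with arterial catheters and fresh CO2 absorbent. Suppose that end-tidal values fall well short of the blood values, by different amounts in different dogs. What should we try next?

Rebreathing is the usual suspect in capnography, but fresh absorbent removes its commonest source. I would look at the fact that you only ever sample while the system is cycling. A reading taken that way can fall short because some compartments never get long enough to contribute, and this is easily mistaken for an irreducible admixture of blank gas.

The candidates here are the compressed, slowly emptying parts of a recumbent lung. If they are responsible, your readings will be low, and blaming permanent dead space would make you abandon a usable measurement.

In adult people, including those with non-severe acute respiratory distress syndrome, the gap doesn't behave as fixed dilution. Holding end-inspiration for 10 seconds and then allowing 4 seconds of expiration closes it on average, probably through mixing and better emptying. The first breath reads 1–2 mm Hg high, with an SD around 3. For dogs this is only a lead. With your anaesthetist's agreement, draw blood, perform that manoeuvre while watching arterial pressure, and restore ventilation. Compare bias and scatter separately against ordinary readings. Bias should shrink if the idea transfers, but your problem is solved only if scatter does too.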